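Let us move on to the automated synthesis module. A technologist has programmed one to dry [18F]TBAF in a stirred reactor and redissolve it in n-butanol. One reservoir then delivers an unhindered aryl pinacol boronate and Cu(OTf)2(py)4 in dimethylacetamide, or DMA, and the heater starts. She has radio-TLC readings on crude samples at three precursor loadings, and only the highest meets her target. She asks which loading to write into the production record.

A quick answer of "the highest" could lock wasted precursor into every batch. Her readings all come from copper and boronate arriving together, which can cost about half the conversion at low loading. The order of addition matters whether a valve or a hand does the adding.

So give her two reservoirs. One holds about 4.9 mg of copper complex in 100 µL of DMA, and the other holds 7 µmol of boronate in 300 µL. Program the module to send only the copper into the fluoride, dissolved in 200 µL of butanol, and to stir for five minutes at room temperature. Remember that the reactor must cool after drying, and check that these small volumes actually arrive. Then deliver the boronate, heat at 110 °C for 10 to 15 minutes, cool, and add 1 mL of water.

We have only one substrate's worth of evidence for the gain, so she should repeat both programs on her own module. Then she can rebuild the loading curve with the stir included, keeping copper equimolar, and record the lowest loading that reliably passes.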